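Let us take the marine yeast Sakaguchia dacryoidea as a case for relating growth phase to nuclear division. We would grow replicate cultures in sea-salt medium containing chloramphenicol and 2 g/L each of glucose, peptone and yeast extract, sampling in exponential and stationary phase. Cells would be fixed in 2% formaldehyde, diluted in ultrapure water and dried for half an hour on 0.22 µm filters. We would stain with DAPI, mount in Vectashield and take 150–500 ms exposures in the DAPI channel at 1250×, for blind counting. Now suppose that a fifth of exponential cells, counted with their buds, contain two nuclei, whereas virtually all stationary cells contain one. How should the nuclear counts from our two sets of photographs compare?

The comparison depends on nuclei being countable in both growth phases. Formaldehyde preserves their arrangement, and fixed, walled yeast should tolerate dilution in water and brief drying. Counting each mother with its bud also keeps recently separated nuclei within one scored unit.

The main concern is autofluorescence. Yeast can emit blue light under ultraviolet excitation, and the intensity may change with growth phase, so unstained cells could well be visible at 150–500 ms. To defeat counting, however, that background would have to overwhelm the nuclear signal or form convincing nucleus-sized spots. DAPI becomes much brighter on binding DNA and concentrates in a body roughly 1–2 µm across, whereas most cellular background is spread more widely. Reduced contrast is therefore more likely than invisible nuclei. An unstained sample from each phase, photographed at the same unsaturated exposure, would show the margin.

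DAPI also stains mitochondrial DNA, which might suggest extra nuclei. Those spots are normally much smaller and fainter, however, and should be distinguishable at 1250× with an immersion objective. Erasing the difference would require mistaking them for nuclei in about a fifth of stationary cells without doing so in exponential cells, which is unlikely.

The photographs should therefore show two nuclei in about 20% of exponential cells, mainly those with large buds, and one in virtually every stationary cell. That corresponds to roughly 1.2 versus 1.0 nuclei per counted cell, with occasional overlapping nuclei making the exponential count slightly low.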